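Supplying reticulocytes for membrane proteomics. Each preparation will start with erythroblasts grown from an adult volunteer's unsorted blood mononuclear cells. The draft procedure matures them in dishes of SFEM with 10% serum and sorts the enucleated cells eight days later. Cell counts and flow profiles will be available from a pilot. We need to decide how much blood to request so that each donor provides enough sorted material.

Settle the basal medium before calculating blood volumes. Even with serum, SFEM gives about a quarter enucleated on day 8. Human plasma-like medium (HPLM) gives over half, and more cells, so an SFEM pilot alone can inflate your request.

1. Split the pilot between SFEM and HPLM at equal density, so that only the base differs.
2. Give both 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin. Less serum lowers enucleation.
3. Refresh both on days 3 and 6, keeping serum and transferrin. Erythropoietin is needed only for the first three days.
4. On day 8, multiply cell count by the CD235a-positive, DRAQ5-negative fraction. Exclude extruded nuclei under 7 µm, which inflate counts, and confirm on cytospins.

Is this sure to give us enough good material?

No. The day 8 advantage holds for these cells, but your pilot must supply the actual yield, and enucleation alone doesn't show normal function.

5. If HPLM yields more, confirm with other donors and adopt it. Divide the reticulocytes required by the sorted yield per millilitre of blood to set your request.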